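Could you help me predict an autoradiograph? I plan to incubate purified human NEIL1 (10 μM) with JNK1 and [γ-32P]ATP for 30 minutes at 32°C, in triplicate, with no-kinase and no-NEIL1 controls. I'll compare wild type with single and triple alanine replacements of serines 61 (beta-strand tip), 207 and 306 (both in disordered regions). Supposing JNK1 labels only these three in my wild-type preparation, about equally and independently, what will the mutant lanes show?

Each single mutant should give a NEIL1 band with about two-thirds of the wild-type signal, and the triple mutant should show essentially no labelling above background. S61A, S207A and S306A will look much alike, all running at about the wild-type position, roughly 44 kDa plus any tag.

Because the three serines are labelled equally and independently, each contributes a third of the radioactivity. Removing one leaves the other two unchanged, and removing all three leaves JNK1 with no site to label.

Those proportions could shift if a substitution misfolded NEIL1, either hiding the remaining sites through aggregation or exposing new ones. That is unlikely with these changes. Serine to alanine removes only a hydroxyl group, and residues 207 and 306 lie in disordered regions with no fold to disrupt. Serine 61 is the only one next to regular structure, but a strand tip that a kinase can reach is exposed and should tolerate alanine. Even the triple mutant therefore carries just one mild change in the folded part of the protein, and I would read the lost signal as lost phosphorylation sites.

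The no-kinase lane should be blank. The no-NEIL1 lane may show autophosphorylated JNK1, which can run close to NEIL1 depending on the isoform and tag, and that lane gives you the background against which to judge the triple mutant.

A one-third drop is easy to miss on dark film, so use a phosphorimager or an unsaturated exposure and normalise each band to the stained NEIL1 in its lane. Across your triplicates, expect values near 100% for wild type, 67% for each single mutant and 0% for the triple.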